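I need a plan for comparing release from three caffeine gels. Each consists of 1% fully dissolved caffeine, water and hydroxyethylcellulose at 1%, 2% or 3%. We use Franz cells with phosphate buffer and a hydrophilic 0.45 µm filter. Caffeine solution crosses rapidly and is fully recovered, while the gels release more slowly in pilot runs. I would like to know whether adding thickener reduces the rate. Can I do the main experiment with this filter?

Yes, keep your filter. A solution check becomes misleading when lipid vesicles associate with a membrane to an extent that depends on their composition. The membrane can then create apparent sustained release, and every formulation needs comparing across membranes for rate, lag and retained drug. Your gels contain only dissolved caffeine, water and thickener. There are no vesicles to cause that problem, and rapid passage with full recovery supports the usual single-membrane experiment.

1. Presoak the filters in degassed receptor buffer. Mount them without trapping bubbles, start the stirrers and bring the membrane surface to 32 °C.

2. Allocate six cells to each gel. If you need several runs, include all three gels in every run so that day effects do not resemble thickener effects.

3. Apply the same generous dose to every cell, and cover the donors against evaporation. Keep the receptor concentration below about a tenth of caffeine's solubility.

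4. Take at least six samples over four to six hours, replacing each with warm buffer. Sample closely at the start, because caffeine can leave a watery gel quickly.

5. Work out the amount released per unit area from Q = (CV + vS)/A. C is the latest concentration, V is the receptor volume, v is the volume withdrawn, S is the total of the earlier concentrations, and A is the exposed area.

6. Plot Q against the square root of time for each cell. Fit the linear region, leaving out late points where donor depletion bends the curve, and take the slope as the rate.

7. Compare the slopes among gels, reporting rate ratios with confidence intervals.

If the rates fall with thickener content by more than replicate variation explains, conclude that the thickener slows release under these conditions. Any difference may be modest, since small molecules can diffuse readily through quite viscous polymer gels.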